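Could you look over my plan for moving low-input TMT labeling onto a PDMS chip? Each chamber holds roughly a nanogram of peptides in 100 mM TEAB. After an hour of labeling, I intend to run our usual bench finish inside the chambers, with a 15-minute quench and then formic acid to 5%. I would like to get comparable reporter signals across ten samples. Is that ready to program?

A direct transfer would get the quencher wrong. Bench protocols normally use hydroxylamine, which can leave PDMS channels dark and obstructed by bubbles once formic acid follows.

Program 200 mM Tris at pH 8 instead, adding one part to three parts reaction. Allow an hour with shaking, because mixing alone may exceed your 15 minutes. Then double the volume with 10% formic acid. Both your TEAB and your final acid strength can stay. This advice rests on one platform, so watch a reagent-only run for bubbles or darkening first.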